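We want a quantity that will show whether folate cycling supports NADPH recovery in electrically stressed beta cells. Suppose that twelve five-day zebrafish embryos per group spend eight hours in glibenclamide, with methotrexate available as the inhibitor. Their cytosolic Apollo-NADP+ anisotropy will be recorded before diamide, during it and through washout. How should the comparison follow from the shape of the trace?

The usual choice, co-treating and comparing half-times, discards the signal twice. Assume for illustration that anisotropy recovers exponentially from its minimum D to a plateau P:

r(t) = P − (P − D)exp(−kt).

Half of that recovery takes ln(2)/k, which contains no P. Half-time can therefore stay fixed while the plateau falls, as happens with final-hour methotrexate. So we also need P minus baseline.

Timing comes from observation: methotrexate present throughout removes the drop in P. Keep all eight hours of stress, add methotrexate after the seventh, fit P freely, and report both quantities.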